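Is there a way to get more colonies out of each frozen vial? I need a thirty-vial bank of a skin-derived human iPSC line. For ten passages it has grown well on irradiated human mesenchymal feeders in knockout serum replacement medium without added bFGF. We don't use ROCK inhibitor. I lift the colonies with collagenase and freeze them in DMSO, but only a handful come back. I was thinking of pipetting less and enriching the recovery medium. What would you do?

I would freeze them as Accutase single cells and keep bFGF out of the recovery medium.

The advice to protect clumps depends on the culture system, and in yours it can cost colonies. Isolated cells do survive poorly, but a well provides far more cells than clumps, and cryoprotectant probably reaches them more evenly. Added bFGF works against you on these feeders. Even without freezing, a routine 4 ng/ml can cost half or more of the colonies from single cells. Leaving it out for just two days only partly helps.

1. Use cultures adapted to these feeders without bFGF for several passages, as yours are.
2. Wash with PBS and add 1 ml of Accutase to each well of a six-well plate.
3. Incubate at 37°C until the colonies come apart easily. Nine minutes is an unoptimized first guess, so watch them.
4. Pipette gently into single cells and add about 4 ml of medium.
5. Remove aggregates with a cell strainer, count, and centrifuge at about 200 × g for five minutes.
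6. Freeze each well in its own vial by your normal DMSO procedure.
7. Thaw onto fresh mesenchymal feeders, with no bFGF at any feed. For counting, a vial can cover up to twelve wells.

Before making thirty vials, freeze matched wells this way and your old way, then thaw each into triplicate wells. At about day 12, count alkaline phosphatase-positive colonies with undifferentiated morphology. Yield per harvested well is the mean count divided by the fraction seeded into each recovery well. If each received one twelfth, multiply by twelve.

That pilot matters because the evidence is thin. It gives no reliable fold gain and does not address EDTA harvesting or long-term quality. Check pluripotency markers and karyotype after recovery, since single-cell handling can select abnormal clones and prolonged culture can bring changes such as trisomy 12. Don't assume any of this carries over to mouse feeders or feeder-free plates.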